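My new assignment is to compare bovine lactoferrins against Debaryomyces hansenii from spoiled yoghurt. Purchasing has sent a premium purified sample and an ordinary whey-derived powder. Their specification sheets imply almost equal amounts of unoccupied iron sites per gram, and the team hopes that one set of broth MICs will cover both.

I need separate MICs, because intact protein can be roughly 16-fold weaker than fragment-rich powder, even after iron removal. First I will look for fragments on a gel at 2 and 100 μg per lane and confirm them by MALDI-TOF. Then I will test each source untreated, iron-depleted and iron-loaded, at remeasured protein concentrations. Comparing the depleted samples reveals the source effect, which inactivation by iron cannot rule out. That rough gap comes from limited evidence in defined media, so I must check it in yoghurt too.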